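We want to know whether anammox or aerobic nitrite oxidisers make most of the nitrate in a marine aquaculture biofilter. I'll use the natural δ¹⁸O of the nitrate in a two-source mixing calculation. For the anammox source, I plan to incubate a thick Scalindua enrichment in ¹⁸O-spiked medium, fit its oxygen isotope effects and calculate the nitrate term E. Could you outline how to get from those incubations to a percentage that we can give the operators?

First establish how much your anammox source value depends on the spike. In dense Scalindua cultures, the fitted nitrite oxidation effect grows about 8‰ more negative over a 120‰ rise in water δ¹⁸O, and E inherits that drift. A single spiked medium, or an immediate pooled fit, could pass a hidden error into your percentage.

1. Make four media, such as unlabelled, +26, +57 and +110‰. Run triplicates, with every biomass batch represented in every medium.
2. Fit each bottle independently, including oxygen exchange between nitrite and water. Calculate E = ⅔ × oxidation effect + ⅓ × water-incorporation effect.
3. Plot E, each oxygen effect and any nitrogen effects against water δ¹⁸O. This uncovers drift but leaves it uncorrected. Movement confined to oxygen suggests a label-dependent model or calibration error. Movement in nitrogen too suggests run differences or parameter trade-offs, without ruling out the former.
4. If estimates drift, refit with biological exchange fixed across waters at 0.108, 0.120, 0.132, 0.150 and 0.180 per hour in turn. Expect 0.150 to remove the reduction trend, with around 3‰ of scatter left. The oxidation trend remains, so this sensitivity check neither repairs E nor measures exchange.
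5. Pool only if the estimates are precise, match across waters and are more than restatements of your priors. Otherwise, retain each water's E and treat the range as uncertainty.
6. Calculate the anammox source δ¹⁸O for each E, using the biofilter's own water and nitrite values. For each, solve: anammox fraction = (δsample − δaerobic) ÷ (δanammox − δaerobic). Include your other mixing uncertainties.
7. If the operators need one figure, try the unlabelled-water estimate first, and give the range beside it because that estimate may also be biased.

Name a dominant source if the fraction stays on one side of 50% throughout. If it crosses 50%, report the interval and tell the operators that the ranking is unresolved.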